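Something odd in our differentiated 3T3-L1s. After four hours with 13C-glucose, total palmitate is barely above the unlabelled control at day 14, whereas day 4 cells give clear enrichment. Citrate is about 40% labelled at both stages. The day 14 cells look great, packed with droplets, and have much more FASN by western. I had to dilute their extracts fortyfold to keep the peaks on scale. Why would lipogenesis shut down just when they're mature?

It probably hasn't shut down. Your fortyfold dilution suggests that day 14 cells hold vastly more unlabelled palmitate, which swamps what they make in four hours. If the pool is forty times larger, the same synthesis that gives 8% enrichment at day 4 gives only 0.2% at day 14, which is easily lost against natural isotope abundance. The labelled citrate and abundant FASN fit this reading, although neither proves flux.

I would work through it in this order:

1. Recalculate the data you have. Correct for natural abundance, multiply the labelled fraction by total palmitate, allowing for dilution, and normalise per well or to DNA. Look at M+4, M+6 and above, where natural background is much lower than at M+2. If day 14 is indistinguishable from the control, treat it as below detection, because multiplying noise by forty won't give you a rate.

2. Label for longer. Try 24 and 48 hours with uniformly labelled glucose replacing all the medium glucose, and refresh daily because adipocytes consume it quickly. Include unlabelled wells of each age, and add a triheptadecanoin internal standard before extraction.

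3. Fit the isotopologue distribution. Isotopomer spectral analysis separates the fraction of newly made palmitate from the enrichment of its acetyl-CoA precursor. This matters because mature adipocytes also draw substantially on branched-chain amino acids, and equal citrate labelling doesn't guarantee equal precursor labelling.

4. Match the feeding conditions. Day 4 cells have usually just seen insulin, whereas day 14 cells may have gone days without it, which can really lower synthesis. Give both fresh medium with the same insulin concentration, and include wells with a FASN inhibitor to define background.

If you need the four-hour window, use 14C-glucose and count the fatty acid fraction after saponification, since unlabelled stores don't obscure the counts. Avoid counting total lipid, because much of that label will be in glycerol. I'd only believe in a shutdown if absolute synthesis per cell were still lower under matched conditions.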